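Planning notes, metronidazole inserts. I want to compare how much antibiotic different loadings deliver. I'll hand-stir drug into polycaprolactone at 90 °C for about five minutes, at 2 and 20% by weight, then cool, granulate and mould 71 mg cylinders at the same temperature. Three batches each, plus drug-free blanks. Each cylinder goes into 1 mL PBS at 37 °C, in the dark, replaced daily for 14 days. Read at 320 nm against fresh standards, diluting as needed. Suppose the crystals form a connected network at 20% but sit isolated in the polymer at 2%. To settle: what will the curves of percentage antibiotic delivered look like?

Could processing inactivate the drug? Metronidazole melts near 160 °C and tolerates brief heating at 90 °C, so the 320 nm reading should represent active antibiotic.

The cylinders hold 14.2 and 1.42 mg. Solubility is roughly 10 mg/mL, so saturation could restrain only the earliest release at 20%. Connected crystals dissolve to leave water-filled channels reaching the interior. Isolated crystals must diffuse out through polycaprolactone, which barely erodes in a fortnight.

The 20% curve should therefore climb steeply over the first few days and level off with most of its load delivered. The 2% curve should show a small surface burst, then a slower rise, trailing in percentage delivered.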